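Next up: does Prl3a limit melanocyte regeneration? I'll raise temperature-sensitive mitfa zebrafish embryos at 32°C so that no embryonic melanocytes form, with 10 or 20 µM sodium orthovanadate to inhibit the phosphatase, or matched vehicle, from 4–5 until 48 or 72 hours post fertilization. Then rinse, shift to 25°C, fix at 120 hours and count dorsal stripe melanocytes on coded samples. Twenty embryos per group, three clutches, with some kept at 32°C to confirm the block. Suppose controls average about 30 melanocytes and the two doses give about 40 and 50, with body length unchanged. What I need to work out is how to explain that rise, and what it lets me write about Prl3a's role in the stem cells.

The rise is about 33% and 67%. If it holds across clutches and the 32°C embryos stay unpigmented, vanadate increases regeneration.

Can I assign that to Prl3a? Vanadate would have to be reasonably selective, but it is a phosphate mimic that inhibits tyrosine phosphatases broadly, along with several ATPases. Some of those phosphatases restrain Kit and MAPK signalling, so blocking them could raise melanocyte numbers too. That would also be dose dependent, and normal body length only argues against gross toxicity. Exposure of the whole embryo also leaves open which cells respond.

I need prl3a mutants, with rescue, treated with and without vanadate. If Prl3a is the target, mutants should regenerate more and gain little further from the drug. Placing the effect in stem cells requires lineage-specific manipulation and progenitor counts.

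For now, I can write that early orthovanadate exposure increases melanocyte regeneration in a dose-dependent way. I cannot attribute that to Prl3a or claim a role for it in the stem cells.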